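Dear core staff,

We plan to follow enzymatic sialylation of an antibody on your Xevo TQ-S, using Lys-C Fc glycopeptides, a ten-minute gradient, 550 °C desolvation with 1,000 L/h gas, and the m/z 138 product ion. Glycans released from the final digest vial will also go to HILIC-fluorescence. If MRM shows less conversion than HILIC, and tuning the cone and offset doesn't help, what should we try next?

Dear colleagues,

Most people would blame sialic acid loss during digestion, but both measurements use the same digest, so that couldn't explain a gap.

Only the MRM sample passes through a heated electrospray on its way to detection, and such a reactive step can manufacture forms that look perfectly legitimate. Protein labeling has a similar trap. Left overnight, a dye intended for cysteine attaches to amines, and the wrong conjugate still responds in a binding assay.

Your extra reaction would be in the heated spray, where removing sialic acid turns product back into something indistinguishable by mass from substrate. A finished reaction would look stalled, and you would waste enzyme pushing it.

On the TQ-S, this breakage can be insensitive to cone and offset, so their having no effect is no reassurance. Desolvation temperature and gas flow are the stronger controls, followed by capillary voltage, probably because the damage happens as droplets form and dry.

Please send a purified sialylated glycopeptide. We'll divide the signal lacking one sialic acid by the sum of that and the intact signal. We'll then vary the three settings together, around 350–450 °C, 400 L/h and 3 kV, with replicated center points, and run your time course where that fraction is smallest and sensitivity sufficient.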